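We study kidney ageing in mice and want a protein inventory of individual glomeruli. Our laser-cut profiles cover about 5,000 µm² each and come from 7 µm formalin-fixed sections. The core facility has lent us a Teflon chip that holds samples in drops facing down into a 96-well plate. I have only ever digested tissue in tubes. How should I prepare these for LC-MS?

Cover each glomerulus with 13 µL of 25 mM triethylammonium bicarbonate in water, and omit the dodecyl maltoside (DDM) found in many tube recipes. It protects against losses to plastic walls, but your drops touch only a small patch of Teflon. In this format, even a little tends to shorten the protein list, and more shortens it further.

Invert the chip over a prechilled plate, heat on a 90 °C block for 40 minutes with the lid off, and cool for five minutes. Add 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest, still hanging, for an hour at 37 °C. Stop with 1 µL of 10% formic acid, then spin into conditioned C18 tips at 800 × g for one minute. Search without fixed cysteine alkylation.

Support for omitting DDM comes from a different tissue, and not every laboratory agrees. First prepare at least five matched glomeruli without it and five with 0.02%, alongside blanks. Search the sets independently. If podocyte membrane proteins matter, inspect those specifically, since detergent may slightly raise their share.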